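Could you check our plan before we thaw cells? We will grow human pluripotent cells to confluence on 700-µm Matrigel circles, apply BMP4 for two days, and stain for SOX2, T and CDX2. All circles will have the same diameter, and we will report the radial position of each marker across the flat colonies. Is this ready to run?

Colony size is the usual concern because it alters the pattern, but your circles are uniform.

Full islands judged by staining do call to mind a different trap, in which an early sign is accepted for a more demanding outcome. A variant cullin scaffold, for example, can assemble its enzyme complex normally yet fail to get its target degraded. Likewise, islands given SB431542 and CHIR99021 at confluence usually stain correctly but form domes, so anyone wanting protrusions must induce while they are at least half covered and not yet full.

That problem belongs to a protocol that asks colonies to build upward after patterning. Yours is a flat BMP4 assay, for which confluent colonies are the normal starting material and marker position is the result. Let the circles fill, add BMP4 and stain as planned.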